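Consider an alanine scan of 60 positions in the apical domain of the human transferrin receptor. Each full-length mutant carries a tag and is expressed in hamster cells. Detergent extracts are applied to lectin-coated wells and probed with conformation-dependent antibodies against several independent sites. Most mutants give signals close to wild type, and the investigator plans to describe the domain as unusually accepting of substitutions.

That description requires evidence from membrane-associated receptor. The number of apparently misfolded mutants can depend on antigen presentation, sometimes differing severalfold within a region. Solubilization and lectin capture may expose epitopes differently or recover only some molecules.

The essential step is to repeat the panel on fixed, permeabilized cells by flow cytometry, including mutants that looked normal in the wells. If resources force sampling, cover buried and conserved residues.

Score both assays identically. Work in the linear range established with wild type, compute 100 × (mutant − mock)/(wild type − mock), and exclude constructs expressing below roughly 40% by tag. A mutant is possibly misfolded if every conformational antibody gives less than 50%. Using replicates, sort mutants into retained in both, impaired in both, and format-dependent, and look for structural clusters. Examine the last class independently, for example by measuring surface delivery.

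Large discrepancies have limited documentation, and cytometry has blind spots of its own. Only the paired measurements will show whether this domain is affected. Without them, its tolerance remains undetermined.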